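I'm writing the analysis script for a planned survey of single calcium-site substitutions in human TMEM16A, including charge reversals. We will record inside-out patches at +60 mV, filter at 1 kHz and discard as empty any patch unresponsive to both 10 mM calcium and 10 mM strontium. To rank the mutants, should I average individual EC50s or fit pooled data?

Look first at your exclusion rule, whose two criteria could fail for one reason, making their agreement weak evidence. Optical muscle probes at two spacings can similarly agree while understating oxygen loss, probably because both sample fat.

Your ions have similar binding preferences, so I suspect you would discard the most impaired channels. Either fit would then miss your largest effects.

Define occupancy with the activator least sensitive to the substitutions, which wildtype potency cannot predict. In mouse TMEM16A, cadmium is roughly 1,000-fold weaker than calcium but opens mutants that fail both your criteria, without engineered cysteines. Pilot it on your human constructs alongside other ions, up to 10 mM without chelators. If it activates reversibly, apply it last, fit patches individually, and retain cadmium-only responders as "no calcium response at 10 mM".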